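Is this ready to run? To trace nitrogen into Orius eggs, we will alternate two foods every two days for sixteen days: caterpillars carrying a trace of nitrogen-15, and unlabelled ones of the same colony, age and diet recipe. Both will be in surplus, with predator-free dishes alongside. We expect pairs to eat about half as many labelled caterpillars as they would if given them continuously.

Most people would worry about escaped larvae being scored as eaten, but your predator-free dishes cover that.

The alternation is more interesting, because a state acquired in one period can persist through the next. Bacteria possibly do something comparable when proteins left from overnight growth mask their response in a fresh culture. When Orius alternates between rich moth eggs and caterpillars, it eats only about a third as many caterpillars per period, probably relying on reserves, and halving the continuous figure badly overestimates intake.

For that to happen, one food must leave the bugs better nourished than the other. Yours are the same caterpillars apart from a trace of stable isotope, which doesn't change their food value. The bugs will enter each labelled period as hungry as continuously fed ones, so keep your estimate of one half and go ahead.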